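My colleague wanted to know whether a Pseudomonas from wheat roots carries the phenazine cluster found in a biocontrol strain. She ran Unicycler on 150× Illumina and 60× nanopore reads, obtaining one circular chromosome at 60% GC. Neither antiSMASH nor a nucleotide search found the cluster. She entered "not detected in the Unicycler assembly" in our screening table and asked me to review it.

Her approach is appropriate, and the entry can stand.

A negative result from Unicycler deserves suspicion when a genome's base composition is extreme. Illumina reads may then represent some regions so poorly that they drop out of the initial graph. Because the long reads mainly resolve that graph, whole clusters can stay missing. That situation calls for an independent long-read assembly and a nucleotide comparison.

This chromosome is 60% GC, where that kind of large loss is not expected. She also searched the DNA directly, so the result does not depend on correct gene prediction. I see no reason to delay the screen for another assembly.

Her wording states what was found and names the method, which is all this table needs. Experience with hybrid completeness varies among labs, and she can check her own result quickly by mapping the existing nanopore reads to the biocontrol strain and viewing the cluster. I approved the entry and suggested that she continue with the remaining isolates.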